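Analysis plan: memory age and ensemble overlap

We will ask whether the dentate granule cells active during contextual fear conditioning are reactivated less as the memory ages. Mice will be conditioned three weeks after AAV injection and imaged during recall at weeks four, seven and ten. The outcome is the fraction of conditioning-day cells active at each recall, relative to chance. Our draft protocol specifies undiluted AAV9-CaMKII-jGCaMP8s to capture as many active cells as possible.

We will replace jGCaMP8s with GCaMP6f at the lowest usable dose, accepting fewer detected events. Heavily expressed in granule cells, jGCaMP8s and GCaMP6s can provoke generalized seizures, which are rare with GCaMP6f. These cluster around weeks 6–8, so altered overlap at our middle recall could reflect epilepsy instead of memory age. Because the supporting evidence is thin, implanted pilot mice and GFP controls will undergo weekly 24–48-hour EEG, EMG and video recordings through week ten. Affected mice will be reported and analyzed separately, and unconditioned mice will be imaged at matching times.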